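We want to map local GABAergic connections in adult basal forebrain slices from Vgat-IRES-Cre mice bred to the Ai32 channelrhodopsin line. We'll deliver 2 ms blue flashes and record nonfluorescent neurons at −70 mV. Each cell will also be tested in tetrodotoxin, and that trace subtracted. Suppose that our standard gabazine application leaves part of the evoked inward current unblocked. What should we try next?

Most people would suspect a light artifact at the electrode, but your subtraction removes that. I would look instead at how the stimulated cells acquire their opsin, which is through a one-way genetic change that can happen at any age. Whenever expression is locked on like this, a brief spell of driver activity in an immature cell is enough to recruit it for life.

Your flashes may therefore excite more than the adult GABAergic population. With a ZsGreen reporter, this driver can label well over half of basal forebrain cholinergic neurons. If Ai32 behaves similarly, the remaining current could be nicotinic, and you might wrongly report an excitatory action of GABAergic neurons. That is only a suspicion, since reporters differ and labs get mixed results.

Before raising the gabazine concentration, stain for ChAT and look for opsin-YFP in the stained cells. Also see whether a nicotinic antagonist removes the residual current.

For Vgat-Cre in this region, the better route is adult virus, which labels very few cholinergic cells. Start from the patching recipe, injecting about 30 nl of Cre-dependent AAV, here encoding your opsin, into eight-week-old mice without Ai32. Record four weeks later, after confirming adequate coverage and essentially no label in Cre-negative littermates. If you add a cholinergic comparison, a ChAT-Cre cross is usually as specific as injection. Exclude mice with obvious stray expression, and require ChAT staining in at least 95% of labeled cells.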